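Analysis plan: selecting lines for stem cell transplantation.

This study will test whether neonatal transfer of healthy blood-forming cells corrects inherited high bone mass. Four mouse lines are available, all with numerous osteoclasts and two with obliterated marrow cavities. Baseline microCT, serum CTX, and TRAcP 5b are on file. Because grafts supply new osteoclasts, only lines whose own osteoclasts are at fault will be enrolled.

Eligibility will rest on direct resorption assays in all four lines. Where marrow is obliterated, mutant and littermate precursors will come from spleen. Using about six mice per genotype, we will divide area resorbed on bone by osteoclast count. A line qualifies if osteoclasts form and the mutant/wild-type confidence interval lies below a margin prespecified from wild-type variability. Intervals spanning it will prompt additional animals.

Serum will exclude no line, because CTX can exceed twice normal despite severely impaired osteoclasts. CTX/TRAcP 5b is unvalidated here and will be descriptive only, since the defect may also lower TRAP secretion.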